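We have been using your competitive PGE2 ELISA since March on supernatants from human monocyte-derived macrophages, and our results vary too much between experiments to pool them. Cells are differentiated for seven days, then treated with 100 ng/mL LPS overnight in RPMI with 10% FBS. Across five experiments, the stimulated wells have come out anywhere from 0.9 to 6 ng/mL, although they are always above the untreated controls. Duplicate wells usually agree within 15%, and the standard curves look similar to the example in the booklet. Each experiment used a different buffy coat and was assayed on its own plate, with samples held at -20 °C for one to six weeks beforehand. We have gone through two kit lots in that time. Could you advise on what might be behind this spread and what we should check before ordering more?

The likeliest cause is donor variation. A sevenfold spread is quite plausible for these macrophages, and your duplicates and curves suggest the assay is working. However, donor, plate and storage time all changed together, so we suggest these checks before you reorder.

1. Run retained samples from all five experiments on one plate, at two dilutions. If the spread persists, it lies in the samples. If it collapses, plate or lot differences are responsible, so send us the lot numbers and raw readings.

2. Check cell numbers at harvest, because yield after seven days varies by donor. Normalise to cell count or protein, or replate equal numbers before stimulation. Keep the LPS lot, FBS lot and incubation time fixed.

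3. See whether the lowest values came from the longest storage. PGE2 keeps better at -80 °C, so use single-use aliquots there from now on.

4. Run a complete medium blank and match the medium content of standards and samples, since FBS can add background.

For future plates, include aliquots of one pooled supernatant, which should agree within about 20%, and use it to bridge kit lots. If the spread proves biological, you can still combine the experiments by analysing log concentrations with stimulated and untreated wells paired by donor. Another kit lot would not remove that variation.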